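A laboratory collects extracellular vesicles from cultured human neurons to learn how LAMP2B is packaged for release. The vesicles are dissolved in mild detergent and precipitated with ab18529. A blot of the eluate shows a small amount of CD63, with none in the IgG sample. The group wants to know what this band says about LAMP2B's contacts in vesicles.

An eluate band sums the contributions of everything the antibody captures. Because ab18529 can also capture substantial LAMP2A, which associates with CD63, we have:

CD63 recovered = background + CD63 carried by LAMP2B + CD63 carried by LAMP2A.

IgG estimates only the background. To see whether the last term could contribute, blot the eluate with anti-LAMP2A ab18528, especially since co-capture is documented in just one cell line. To make that term zero, repeat with vesicles from LAMP2A-knockout neurons, checking that they still contain LAMP2B and CD63. Any remaining signal is assignable to LAMP2B if removing LAMP2B abolishes it.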